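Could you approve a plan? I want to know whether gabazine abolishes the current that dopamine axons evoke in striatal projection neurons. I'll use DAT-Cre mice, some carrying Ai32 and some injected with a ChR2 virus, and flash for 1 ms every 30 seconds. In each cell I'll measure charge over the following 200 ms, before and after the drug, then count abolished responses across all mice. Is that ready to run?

You are combining preparations that start the response in different ways. When one starts consistently later, its whole response is displaced in time, which matters whenever a conclusion rests on arrival time.

That displacement may well occur here. Reporter expression can delay these currents without detectably increasing their jitter, probably because axons with less ChR2 take longer to reach threshold. A pooled latency would therefore partly reflect your mix of mice.

But you are asking whether a current disappears. A shift on the scale of milliseconds leaves it well inside your 200 ms window, and cannot make a surviving current look abolished. Go ahead as written: record a baseline, wash in gabazine, compare charge within each cell, and count both kinds of mice together.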